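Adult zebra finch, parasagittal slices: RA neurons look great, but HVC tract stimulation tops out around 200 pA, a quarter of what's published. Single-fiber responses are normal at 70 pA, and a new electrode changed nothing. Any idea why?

Most likely your slices contain only a few intact HVC axons between the electrode and RA. Normal single-fiber responses suggest healthy synapses, but you are recruiting about three fibers instead of a dozen. Although HVC and RA lie at similar distances from the midline, the axons between them can leave a straight parasagittal slice.

Try an oblique cut. Divide the brain at the midline and glue each hemisphere's cut face to a ramp of about 26°, dorsal edge downhill. Cut at 300 µm and choose the slice with the most RA and incoming fibers. The best angle is uncertain, so first cut one hemisphere flat and the other tilted, stimulating about 1 mm dorsal to RA in each. A larger maximum with similar single-fiber currents means more surviving inputs. If tilting doesn't help, check its direction, then try neighboring angles, cutting at 400 µm and patching deeper cells.

In your present slices, move the electrode to within a few hundred micrometers of RA's dorsal border, onto bundles you can see entering it. If the maximum grows, the tract is probably leaving the slice.

If different positions across the tract each give about 200 pA, you may be catching only part of the fan of fibers, so span it with a wider bipolar electrode.

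Failing these, check that your birds are male and that the published holding potential, internal solution and divalent concentrations match yours.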